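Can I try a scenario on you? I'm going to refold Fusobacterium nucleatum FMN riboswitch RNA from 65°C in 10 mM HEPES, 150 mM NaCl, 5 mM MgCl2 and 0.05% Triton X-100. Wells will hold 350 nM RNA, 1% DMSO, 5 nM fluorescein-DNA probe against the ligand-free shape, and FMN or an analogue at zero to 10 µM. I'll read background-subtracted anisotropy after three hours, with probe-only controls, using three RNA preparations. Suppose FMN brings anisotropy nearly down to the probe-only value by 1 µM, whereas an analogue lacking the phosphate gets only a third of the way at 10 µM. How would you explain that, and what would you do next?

Let's draw the two states. Probe bound to the large RNA tumbles slowly and gives high anisotropy. When ligand stabilises the bound fold, the probe is excluded and anisotropy falls towards the probe-only value. FMN's phosphate makes important magnesium-mediated contacts with this riboswitch, so with 5 mM magnesium we'd expect its removal to cost a great deal of affinity.

Could DMSO be moving the signal? It can destabilise base pairing, but 1% lowers melting temperatures by less than roughly a degree. It is also the same in every well, including zero ligand, so it cannot explain either the dose response or the difference between compounds.

We should also consider that flavins fluoresce in the fluorescein channel. At micromolar levels, free flavin could outshine 5 nM probe and pull anisotropy down if it were not subtracted. But removing the phosphate leaves the fluorophore intact, so a riboflavin-like analogue at 10 µM should then lower the reading at least as much as FMN at 1 µM. We see the opposite, which argues strongly against that explanation. We should keep the blanks matched for compound concentration and RNA, since binding quenches flavin, particularly if the analogue's ring also differs.

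So we read this as FMN efficiently stabilising the bound conformation, with the analogue much weaker because it lacks the phosphate contacts. A simple binding curve puts the analogue's midpoint at roughly 20 µM, against a few hundred nanomolar or less for FMN, a gap of around fiftyfold or more. With 350 nM RNA, FMN is probably titrating the RNA, so its midpoint is not a Kd and the affinity gap may be larger. Next we'd sample FMN more finely below 1 µM, lower the RNA as far as the signal window allows, and extend the analogue series within its solubility. Then we'd measure affinities directly by flavin quenching or calorimetry, with a binding-site mutant to confirm specificity.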